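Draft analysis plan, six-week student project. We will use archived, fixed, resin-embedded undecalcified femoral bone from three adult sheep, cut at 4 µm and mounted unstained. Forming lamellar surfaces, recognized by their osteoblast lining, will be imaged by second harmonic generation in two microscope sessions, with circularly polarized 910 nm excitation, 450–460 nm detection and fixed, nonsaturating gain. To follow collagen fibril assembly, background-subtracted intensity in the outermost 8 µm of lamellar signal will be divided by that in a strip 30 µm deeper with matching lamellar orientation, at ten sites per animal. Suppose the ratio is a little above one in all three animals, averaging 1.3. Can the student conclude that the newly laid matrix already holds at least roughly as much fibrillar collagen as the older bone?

The conclusion requires a given amount of fibrillar collagen to yield about the same signal in both strips. At a forming surface, collagen is secreted, assembles into fibrils in osteoid, and is later cross-linked and mineralized. With typical seams around 10 µm thick, the outer strip is probably mostly osteoid and the deeper strip mineralized bone.

That difference persists through processing. Fixation generally preserves the second harmonic signal, but dehydration and embedding can shrink osteoid and fill it with resin, whereas mineral holds the older matrix rigid. The young collagen could therefore be more concentrated in the section than it was in life. At the knife, mineralized matrix is also more liable to crack, although visible damage is easily avoided.

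In the microscope, circular polarization and matched lamellae deal reasonably with orientation. Fixed, nonsaturating gain and a ratio within each site largely remove session differences. The narrow band around 455 nm, with background subtraction, makes autofluorescence an unlikely explanation. The ratio is thus probably a real difference in brightness.

The unresolved step is converting brightness into quantity. Second harmonic emission adds coherently, so it depends on fibril diameter, packing and relative polarity as well as amount. Mineral within and around fibrils changes their molecular packing and optical surroundings, and could alter both the light generated and the share reaching the detector. If mineralized collagen is dimmer per unit mass, osteoid could contain substantially less collagen and still give 1.3. Neither the size nor the direction of that effect is measured here, and agreement among three sheep cannot exclude it, because all share the same contrast between strips.

The new matrix may well hold comparable collagen, but it is highly unlikely that this ratio alone can establish it. The student should report that newly laid matrix gives about 1.3 times the second harmonic intensity of deeper bone in these sections, leaving relative fibrillar collagen content undetermined.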